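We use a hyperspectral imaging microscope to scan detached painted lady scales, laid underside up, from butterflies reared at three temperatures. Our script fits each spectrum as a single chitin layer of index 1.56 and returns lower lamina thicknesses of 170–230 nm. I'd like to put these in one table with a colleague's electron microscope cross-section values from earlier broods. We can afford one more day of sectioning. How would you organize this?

Spend that day calibrating, because the two kinds of thickness are unlikely to be interchangeable. Lamina spectra typically sit 40–80 nm to the red of what their cross-sections predict. Your script absorbs that shift as an extra 20–25 nm, so simple pooling could create a false difference between broods. Provisionally, your range corresponds to about 145–210 nm in section.

1. Choose scanned scales covering the whole range, and keep cover and ground types apart.
2. Section them and tilt to where the visible lamina face changes from top to bottom. Collect twelve or more readings from three scales per group.
3. Average fitted minus sectioned thickness, leaving some specimens out.
4. Subtract that offset from the omitted specimens' fits and compare with their sections.
5. If they agree, correct all the optical values and label them as calibrated.

Use your own offset even if it proves small, since not every laboratory finds the same shift. A steady gap does not imply bad cutting. Residual tilt contributes about a nanometer, and allowing for sputtered metal enlarges the discrepancy. Troubleshoot if the gap jumps around or the curve shapes fit poorly.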